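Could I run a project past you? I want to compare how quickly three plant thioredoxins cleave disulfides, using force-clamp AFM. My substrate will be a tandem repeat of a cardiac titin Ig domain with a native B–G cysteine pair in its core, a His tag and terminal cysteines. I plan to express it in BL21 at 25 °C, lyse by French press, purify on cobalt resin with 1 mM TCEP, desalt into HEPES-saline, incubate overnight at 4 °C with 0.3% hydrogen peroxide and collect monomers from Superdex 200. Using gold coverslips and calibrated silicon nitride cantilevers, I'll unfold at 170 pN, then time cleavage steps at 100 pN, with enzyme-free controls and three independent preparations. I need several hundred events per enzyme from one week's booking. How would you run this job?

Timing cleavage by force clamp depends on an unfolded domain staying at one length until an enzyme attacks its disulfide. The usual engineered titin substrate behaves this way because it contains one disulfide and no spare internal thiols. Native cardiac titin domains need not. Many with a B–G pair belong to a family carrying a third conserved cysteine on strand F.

Only a pair is described here, however, and enzyme-free traces would reveal any rearrangement. The more basic question is whether the disulfide forms at all, since the domain folds around reduced cysteines. Burial suggests slow oxidation, but the extent had to be measured, and the finding so far rests on few experiments: peroxide alone leaves buried pairs mostly reduced, even after days, while adding copper converts most overnight. The present plan therefore risks very few cleavage events.

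Oxidise overnight at 4 °C with 1 mM CuCl₂ and 0.3% peroxide, without EDTA. Then restore the terminal thiols with 20 mM TCEP for 30–60 minutes on ice before gel filtration.

One enzyme-free pulling session beforehand will settle conversion, provided pulls last long enough to unfold the stronger, reduced domains. Mostly 6 nm steps mean the substrate is ready. Mostly 26 nm steps mean the cores remain reduced, so repeat the copper treatment at room temperature.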